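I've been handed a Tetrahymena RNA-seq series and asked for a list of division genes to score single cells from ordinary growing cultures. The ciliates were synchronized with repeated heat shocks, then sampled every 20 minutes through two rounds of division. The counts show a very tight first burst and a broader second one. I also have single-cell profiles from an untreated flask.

That tight burst is tempting, but those cells are still recovering from heat. Transcripts can also peak before visible division, so samples at the burst might already reflect growth and reverse my list. I'll instead keep genes that peak approaching the second division and significantly exceed their level in the preceding growth phase. This reasoning comes from limited evidence in cold-shocked Dictyostelium, so I need my own windows. I'll bin genes by peak time and let overlap with the untreated cells' division and growth markers decide.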